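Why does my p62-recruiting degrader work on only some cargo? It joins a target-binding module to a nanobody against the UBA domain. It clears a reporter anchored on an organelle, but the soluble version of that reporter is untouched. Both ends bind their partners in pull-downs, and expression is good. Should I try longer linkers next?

First check whether your nanobody takes p62 apart. Pull-downs show binding but say little about assembly, and a UBA binder can disrupt oligomers with PB1 fully intact. Autophagic capture needs many LC3-interacting motifs close together. A coated organelle can cluster them itself, whereas soluble cargo relies on p62 oligomers. Longer linkers are unlikely to fix that.

Run size exclusion on wild-type p62, the assembly-defective K7A/D69A mutant, nanobody alone, and p62 titrated to a saturating excess of nanobody. Collect the whole run. Disruption moves p62 from the void to around the mutant's position, much later despite the added mass. Verify that it is still full length on gels, and look for fewer large particles by negative-stain electron microscopy.

Also try p62 fused directly to your targeting module. If that clears the soluble reporter and your nanobody shifts p62 later, find a binder that preserves oligomers, and save this one for dense cargo.

This explanation draws on a single nanobody. Other UBA binders may leave assembly alone, so check each replacement.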